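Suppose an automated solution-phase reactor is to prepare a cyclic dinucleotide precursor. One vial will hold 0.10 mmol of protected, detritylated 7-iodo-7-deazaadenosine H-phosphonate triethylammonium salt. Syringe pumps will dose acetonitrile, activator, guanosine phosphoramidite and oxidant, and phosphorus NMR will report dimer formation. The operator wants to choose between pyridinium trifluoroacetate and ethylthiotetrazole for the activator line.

This triethylammonium salt has poor solubility in acetonitrile and gives little dimer, whereas the same material treated with dichloroacetic acid and pyridine dissolves better and couples usefully.

**1. Which activator belongs on the line?**

Neither does. The untreated salt couples poorly with both, and the treated residue needs no added activator. Automated dosing leaves that chemistry unchanged.

**2. How should the vial be prepared, given that no DMT is present?**

Run the acid step regardless. Dissolve the salt in 1.2 mL of dichloromethane, add 18 µL of water and about 0.9 mmol of dichloroacetic acid at 6% in dichloromethane, and mix for 10 minutes. Follow with about 1.8 mmol of pyridine. Evaporate, chase three times with anhydrous acetonitrile, and load the vial without washing its contents.

**3. What should the program do?**

Have it deliver 0.25 mL of anhydrous acetonitrile and pause for confirmation of dissolution. Then dose 0.13 mmol of amidite in 0.75 mL more, stir for 10 minutes at room temperature, and finish with 0.30 mmol of tert-butyl hydroperoxide for 30 minutes.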